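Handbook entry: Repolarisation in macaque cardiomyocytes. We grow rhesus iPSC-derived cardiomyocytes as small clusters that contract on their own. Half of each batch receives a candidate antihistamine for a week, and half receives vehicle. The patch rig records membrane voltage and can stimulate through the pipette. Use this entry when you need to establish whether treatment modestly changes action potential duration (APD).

1. Record unstimulated beating first, without holding current. Pacing controls rate but can conceal APD differences, probably by triggering beats before late-diastolic voltages diverge.
2. Compare spontaneous APD90, take-off potential (voltage just before the upstroke) and maximum upstroke velocity, because a depolarised start can reshape the beat. Check cycle length, since slower beating usually lengthens APD.
3. Pace at 1 Hz, and slower where possible. Report capture, because faster rates selectively lose long-APD clusters.
4. Test both modes, correcting for two tests. Evidence for masking is limited, so check whether they agree here.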